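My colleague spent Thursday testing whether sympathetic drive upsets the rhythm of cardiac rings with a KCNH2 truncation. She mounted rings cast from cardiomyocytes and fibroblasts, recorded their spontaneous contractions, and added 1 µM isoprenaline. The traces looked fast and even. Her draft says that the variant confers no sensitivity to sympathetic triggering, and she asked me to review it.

That conclusion could be a false negative. KCNH2 variants can make sympathetic neurons overactive, and her rings have none. Isoprenaline can smooth a rhythm that nerve activation would disrupt, even under propranolol. She should fuse variant-carrying sympathetic organoids to the rings for six weeks, add 100 nM atropine against cholinergic effects, then stimulate with 30 µM nicotine. She should compare interbeat-interval standard deviation over the first 30 seconds with baseline, innervated controls and neuron-free rings. Few variants have been examined this way, so hers remains an open question until then.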